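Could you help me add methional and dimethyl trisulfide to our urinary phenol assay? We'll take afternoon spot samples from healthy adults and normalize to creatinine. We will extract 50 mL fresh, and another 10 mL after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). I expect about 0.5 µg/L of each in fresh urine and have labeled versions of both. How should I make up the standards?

Differences in hydration are the familiar objection to spot samples, and your creatinine normalization deals with that. Think instead about the new analytes passing through a step designed for other compounds. It is easy to regard them as bystanders, but the rest of the sample passes through that step too, and may supply them in ways that their structures don't hint at.

Your hydrolysis is meant for phenols, yet it also gives roughly eleven times as much methional and sixteen times as much dimethyl trisulfide. We don't know from what. Spiking everything at 0.5 µg/L would leave most treated results above range.

Even these odorants, with no apparent conjugation site, need spikes based on their measured rise, so make two mixtures. For fresh 50 mL portions, deliver 25 ng of each standard. For treated 10 mL portions, deliver 55 ng of labeled methional and 80 ng of labeled dimethyl trisulfide, once incubation is over. Calibrate from 1:5 to 5:1, check several donors before making large batches, and adjust toward 1:1. Keep spare urine for those who need a different spike.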